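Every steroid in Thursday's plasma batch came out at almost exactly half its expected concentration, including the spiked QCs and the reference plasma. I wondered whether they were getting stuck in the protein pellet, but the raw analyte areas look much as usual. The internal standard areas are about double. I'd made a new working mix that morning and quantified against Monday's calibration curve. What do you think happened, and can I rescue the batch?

Your new internal standard mix is almost certainly twice as concentrated as Monday's. Doubling the internal standard halves every area ratio, and the normal analyte areas rule out pellet loss. The other possibility is that you added twice the volume, through a pipette setting or double spiking.

To tell them apart, dilute the old and new mixes identically and inject them side by side. A twofold difference confirms the mix, while matching areas point to the addition. If the old mix is gone, make a fresh one from stock.

The batch should be recoverable:

- Preferably, prepare calibrators with Thursday's mix at the volume used that day, then reinject the extracts and QCs with them, within their established stability. The excess cancels when everything receives the same amount.
- If you can't reinject, multiply the results by the measured new-to-old ratio for each internal standard, provided your procedures allow a documented correction. Don't derive the factor from the QCs, since they are your independent check.
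- If the QCs or reference plasma still fail, or you can't establish what was added, re-extract with a fresh curve.

Keep Thursday's mix and run a blank spiked with it, since extra internal standard can contribute unlabeled analyte at the low end. In future, compare each new mix with the old before use.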